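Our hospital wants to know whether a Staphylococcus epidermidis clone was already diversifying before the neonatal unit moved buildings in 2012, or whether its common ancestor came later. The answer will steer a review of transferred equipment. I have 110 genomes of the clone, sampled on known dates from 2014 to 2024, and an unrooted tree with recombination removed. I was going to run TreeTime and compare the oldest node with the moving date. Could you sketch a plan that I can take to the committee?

Your before-or-after answer depends on the oldest node, so it depends on finding the right root. TreeTime would pick that root by root-to-tip regression, which overlooks the ancestry your isolates share. A wrong choice stretches or squeezes branch durations against their substitution counts. Expect something like a third of such fits to fail diagnostics even under a true strict clock, whereas joint fits rarely do. This estimate comes only from simplified simulations, and it cannot tell you how far or which way your date would move.

Start by plotting distance against sampling date to look for temporal signal, without taking a high R² as approval of the root or clock.

Then make the essential change, which is to infer root and dates in one fit. Convert branch lengths to substitutions and run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. You could equally use treedater or LSD with root search enabled.

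Check that fit in two ways. In DiagnoDating, simulate substitutions on the dated tree and compare simulated with observed branch lengths by their mean, variance, maximum and internal share of total length, applying false discovery rate correction. Then calculate residuals on posterior trees, since a single best tree makes them too narrow. For each branch with l substitutions, draw u uniformly between F(l−1) and F(l), with F the Poisson cumulative distribution of mean rate × duration. Compare qnorm(u) with N(0,1) by the Anderson-Darling test and take the median p-value over trees. For treedater or LSD, first approximate a posterior by multiplying durations by the rate and running BactDating briefly under a continuous strict clock, with clock and coalescent rates fixed.

If you also run TreeTime and it fails at p < 0.05, compare its root with the joint one first. If the joint fit fails, inspect extreme branches and consider leftover recombination, rate variation, population structure or weak signal.

Finally, give the committee the root date's interval, explaining that passing checks does not prove it correct. If it spans the move, the genomes leave the question open.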